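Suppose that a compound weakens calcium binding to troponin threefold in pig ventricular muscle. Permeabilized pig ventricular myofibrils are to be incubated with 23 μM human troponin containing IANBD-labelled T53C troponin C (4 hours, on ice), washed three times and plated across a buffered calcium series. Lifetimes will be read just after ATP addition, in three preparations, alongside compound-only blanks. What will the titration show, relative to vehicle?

Let's draw two curves of lifetime against pCa and ask what separates them besides the compound's effect on calcium binding.

First, we defined the effect in pig muscle, but we are watching labelled human troponin. If the replacement lacked the compound's binding site, the shift could vanish, and the vehicle control would not tell us why. However, cardiac troponin C is almost identical in these species, troponin I and T are well conserved, and the surrounding actin, tropomyosin and myosin remain porcine. The T53C label is designed to report the regulatory domain's response with little disturbance. Any modest affinity offset from labelling appears in both curves, so we would need a specific interaction with the compound to change their ratio, and nothing here suggests one. Incomplete exchange mainly costs signal, while the washes remove free labelled troponin.

Second, lifetime is not strictly proportional to occupancy, because the brighter state contributes more photons. This can displace the apparent midpoint, but it displaces both curves equally provided the compound leaves the two states' brightness unchanged. The blanks check for compound fluorescence, and matching plateaus would argue against direct quenching, which blanks alone cannot reveal.

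Third, could ATP run out at different rates? Rigor cross-bridges raise troponin's calcium affinity, and the more active vehicle wells would reach rigor sooner, so this error would not cancel. But exhausting millimolar ATP takes roughly minutes or longer at ordinary myofibril concentrations, and we are reading just after adding it.

We should therefore see the compound's titration shifted to higher calcium, with a midpoint at about three times the vehicle's free calcium concentration, or about 0.48 pCa units lower. If vehicle were centred at pCa 6.0, for example, we would expect about 5.5 with compound. The plateaus should be similar, with the largest lifetime differences at intermediate calcium.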